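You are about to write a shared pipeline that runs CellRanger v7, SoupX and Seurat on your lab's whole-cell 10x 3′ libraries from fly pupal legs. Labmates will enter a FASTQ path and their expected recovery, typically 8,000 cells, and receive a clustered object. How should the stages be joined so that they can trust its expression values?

**1. Why is it not enough to chain the three tools with their defaults?**

CellRanger routinely reports more cells than expected from this tissue. In some libraries, the surplus barcodes with few UMIs lift the contamination estimate, so Seurat receives data from which SoupX has taken too much.

**2. What should the pipeline show before correcting?**

It should display a log UMI histogram, estimates for the default calls and several cutoffs such as 8,000, 9,600 and 11,200, and markers for the barcodes those cutoffs exclude. Consistently low estimates pass uncapped. Consistently high ones prompt a review of contamination and marker choice. If excluded barcodes have distinct markers, the first option is to retain them and estimate from confident cells.

**3. What should happen when estimates drop to a plateau and no such markers appear?**

The pipeline should rerun that library with `--force-cells=9600`, going higher if the low peak disappears. It should then ask the user for a UMI threshold between the peaks, apply the usual quality filters, run SoupX and pass the result to Seurat.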